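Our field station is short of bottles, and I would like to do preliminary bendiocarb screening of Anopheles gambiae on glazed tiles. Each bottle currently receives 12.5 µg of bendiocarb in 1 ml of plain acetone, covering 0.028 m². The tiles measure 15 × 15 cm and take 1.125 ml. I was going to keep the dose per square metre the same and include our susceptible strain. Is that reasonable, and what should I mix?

Yes, go ahead with the area conversion. It breaks down for insecticides that need the adjuvant MERO, such as clothianidin and flupyradifurone, which are much weaker on tiles. Your bendiocarb goes on in acetone alone and should perform similarly on both surfaces.

Your bottle dose is 0.0125 mg ÷ 0.028 m², or about 0.446 mg/m². A tile covers 0.0225 m² and therefore needs about 10 µg. Delivering that in 1.125 ml requires 8.9 µg/ml. To prepare it, take 10 ml of your existing bottle solution and make it up to 14 ml with acetone, which is enough for twelve tiles.

Spread the solution evenly, let it dry, and keep drying, exposure and scoring times consistent between runs. Include acetone-only tiles and the susceptible strain as planned, with a few standard bottles alongside. If the strain dies on treated tiles and the solvent controls stay healthy, proceed with screening. Because tile discriminating doses are not validated, confirm any suspected resistance with a standard assay before reporting it.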